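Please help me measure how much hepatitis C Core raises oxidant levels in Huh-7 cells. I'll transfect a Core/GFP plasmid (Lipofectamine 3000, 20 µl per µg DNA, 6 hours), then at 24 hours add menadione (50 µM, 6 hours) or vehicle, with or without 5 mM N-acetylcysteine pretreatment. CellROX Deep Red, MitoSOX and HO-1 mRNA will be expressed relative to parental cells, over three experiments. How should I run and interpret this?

Cationic lipids deliver DNA by disturbing membranes, and in excess they damage mitochondria, raise oxidants and induce HO-1. Your 20 µl per µg is roughly seven to ten times the usual ratio. Could that stress pass for an effect of Core? At this dose it could easily persist at 24 to 30 hours and sensitise cells to menadione, and parental cells experience none of it. Your comparison would probably overstate Core's contribution, and N-acetylcysteine could suppress either source.

Titrate the lipid down to about 2 to 3 µl per µg, check viability, and make an identically transfected GFP-only vector your reference in every menadione and N-acetylcysteine condition. Read both dyes by flow cytometry in live cells with matched GFP intensity, and measure HO-1 in sorted cells or cultures with similar transfection efficiency.

Across your three experiments, Core relative to vector then measures Core's effect, while vector relative to parental measures transfection stress. A wider gap between Core and vector after menadione would indicate that Core sensitises the cells.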